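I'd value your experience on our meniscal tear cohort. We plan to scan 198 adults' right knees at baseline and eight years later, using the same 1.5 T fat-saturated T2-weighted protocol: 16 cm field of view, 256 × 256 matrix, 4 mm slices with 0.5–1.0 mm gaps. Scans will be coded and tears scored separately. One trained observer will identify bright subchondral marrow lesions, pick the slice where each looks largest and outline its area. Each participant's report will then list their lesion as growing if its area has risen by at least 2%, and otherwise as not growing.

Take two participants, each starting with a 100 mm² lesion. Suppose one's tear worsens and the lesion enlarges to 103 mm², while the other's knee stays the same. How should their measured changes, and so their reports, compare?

Each measurement step alters the apparent lesion. The matrix divides it into pixels 0.625 mm wide, or about 0.39 mm² each. A round 100 mm² lesion is about 11 mm across, and growth to 103 mm² moves its edge by only 0.08 mm. Outlining imposes a sharp border on a diffuse signal, and shifting that border by half a pixel changes the area by roughly 11%.

Slicing also averages the lesion with normal marrow. Only two or three slices cross it, and repositioning eight years later changes where they fall. A slice 2 mm off the centre of a spherical lesion loses roughly 12% of its area. Fat saturation adds further variation in edge brightness. Coding and a single observer remove neither effect. Errors would need to be around 1% or less for this distinction to work, but are likely to be roughly 10% or more.

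The two measured changes will therefore be practically indistinguishable. Each participant has something near an even chance of being reported as growing, and the reports could easily be reversed. Replace the 2% cutoff with a smallest detectable change established from repositioned repeat scans, probably tens of percent, and report anything below it as no detectable change.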